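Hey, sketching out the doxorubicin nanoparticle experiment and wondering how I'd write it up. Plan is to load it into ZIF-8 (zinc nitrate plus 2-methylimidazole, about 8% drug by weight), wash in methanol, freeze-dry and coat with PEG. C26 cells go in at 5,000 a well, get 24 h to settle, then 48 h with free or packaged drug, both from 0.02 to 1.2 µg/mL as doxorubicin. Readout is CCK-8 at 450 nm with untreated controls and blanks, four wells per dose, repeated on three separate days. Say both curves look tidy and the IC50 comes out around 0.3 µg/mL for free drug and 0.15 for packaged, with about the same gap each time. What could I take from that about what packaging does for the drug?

The first thing I'd size up is toxicity from ZIF-8 itself, since it releases zinc. At 8% loading, your packaged IC50 corresponds to about 1.9 µg/mL of particles, or roughly 8 µM zinc. ZIF-8 generally needs tens of µg/mL to kill cells, so it might contribute at your top dose of 15 µg/mL of particles, but is unlikely to explain the midpoint shift. Matched empty PEG-coated particles would document that.

Dose assignment matters too, but you would need twice as much drug as you think to produce this gap. Losses during washing or coating, and added PEG mass, would tend to hide an advantage instead. Just base doses on the finished material. Doxorubicin also absorbs at 450 nm, but at these concentrations its contribution is negligible beside the CCK-8 signal.

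You could reasonably write that packaging made doxorubicin about twice as potent against C26 cells in a 48-hour metabolic viability assay, lowering the IC50 from about 0.3 to 0.15 µg/mL. Greater uptake or altered intracellular release would be plausible explanations to test, while tumour selectivity and benefit in animals would need separate experiments.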